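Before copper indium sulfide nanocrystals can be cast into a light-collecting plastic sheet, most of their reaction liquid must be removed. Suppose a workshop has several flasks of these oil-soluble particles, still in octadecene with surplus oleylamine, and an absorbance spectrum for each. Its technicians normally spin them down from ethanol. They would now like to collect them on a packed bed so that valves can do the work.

Let the oil anchor the particles. Ethanol makes flocs that spin down well but do not cling to beads by themselves. Instead, feed crude and methanol together onto nonporous, octadecyl-silanized glass beads. Because the liquids are immiscible, the particle-laden oil spreads over the packing. Taking VE as the volume that flushes out 99.5% of injected dye, rinse with 2 VE of methanol, then just 0.5 VE of the more strongly extracting ethanol. Release the product with hexane. Success with this material is unproven, so check beforehand in a vial that it coats the beads.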